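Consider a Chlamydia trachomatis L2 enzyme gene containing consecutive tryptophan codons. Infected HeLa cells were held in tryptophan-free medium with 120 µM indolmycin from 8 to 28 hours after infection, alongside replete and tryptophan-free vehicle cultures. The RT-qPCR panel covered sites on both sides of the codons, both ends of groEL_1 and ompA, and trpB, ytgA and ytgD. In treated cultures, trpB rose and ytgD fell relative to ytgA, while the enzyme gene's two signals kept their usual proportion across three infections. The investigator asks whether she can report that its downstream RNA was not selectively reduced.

She can, once the ordinary calculations bear it out. An unchanged ratio is misleading when tryptophan has merely been left out of the medium and starvation is judged by trpRBA induction, aberrant forms or genome counts. All of those can change without the downstream transcript loss, called polarity, that harsher treatment produces in ytgCR. Here, indolmycin was present to block tRNA charging, and the fall in ytgD relative to ytgA demonstrates polarity in the same samples. The standard analysis applies.

1. Verify that primer efficiencies lie within 95–105% and that controls lacking reverse transcriptase are clean. Contaminating DNA would pull ratios toward one.
2. Average the technical replicates and calculate 2^(Ct5′ − Ct3′) for each culture. A downstream amplicon that crosses threshold one cycle later gives a ratio of 0.5.
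3. Divide each treated ratio by its matched replete ratio. Also compare it with the vehicle culture to isolate the drug's contribution.
4. Estimate the mean change and its confidence interval on the log2 scale, counting each infection as one replicate. The interval shows how large a decrease could have been missed.
5. Apply the same calculation to groEL_1, which lacks tryptophan codons, and ompA, which has no consecutive ones. These show whether treatment affected transcript ends more broadly.
6. Present ytgD:ytgA beside the target, expressed relative to controls, because ytgD is normally already at least fivefold lower.

If the interval excludes a meaningful decrease, she should report that no polarity was detected in this gene under indolmycin treatment that polarized the ytg operon. That outcome is plausible, since even three consecutive tryptophan codons do not guarantee a response. The statement should name the treatment and its duration, as no general severity threshold is established. She needs no further cultures to make it.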